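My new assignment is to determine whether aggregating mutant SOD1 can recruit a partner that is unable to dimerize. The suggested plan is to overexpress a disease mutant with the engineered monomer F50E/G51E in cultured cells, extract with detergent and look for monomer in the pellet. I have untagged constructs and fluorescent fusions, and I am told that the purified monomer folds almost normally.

The plan assumes that the monomer stays soluble until something recruits it. But untagged F50E/G51E, human or mouse, becomes about as insoluble as A4V after 48 hours of overexpression in HEK293FT cells. I could get a convincing pellet with no recruitment at all. Diffuse images of the human fusion cannot reassure me, because forming inclusions and resisting detergent are different properties.

First, and most importantly, I will express the partner alone with exactly the tag, cells, expression level, harvest time and detergent I intend to use. Its aggregation index is pellet signal divided by supernatant signal, and I will run wild type and A4V beside it.

Second, I will accept appearance in the pellet as my readout only if that baseline is near wild type. I can try lower expression or other interface substitutions, although neither is a proven remedy. Any new variant needs its dimerization checked.

Third, if the baseline remains high, I will compare indices with and without mutant at 24 and 48 hours. I cannot subtract a constant, since human monomer and G85R can reduce each other's insolubility early and still both pellet later. Such effects demonstrate influence without establishing mixed aggregates.

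Fourth, I will look for association directly. I will express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixing, and see whether the partner remains in mutant inclusions. The human monomer suits this because it washes out when alone, whereas the mouse version makes its own inclusions.

Fifth, I will swap tags and image each fusion singly. RFP-tagged human monomer enters YFP-tagged mutant inclusions much more readily than in the reverse arrangement, and dimerizing TurboRFP can push even wild type into inclusions. An answer that depends on the tag is inconclusive.

Whatever I find will apply to transient overexpression and will not establish what happens at physiological levels.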